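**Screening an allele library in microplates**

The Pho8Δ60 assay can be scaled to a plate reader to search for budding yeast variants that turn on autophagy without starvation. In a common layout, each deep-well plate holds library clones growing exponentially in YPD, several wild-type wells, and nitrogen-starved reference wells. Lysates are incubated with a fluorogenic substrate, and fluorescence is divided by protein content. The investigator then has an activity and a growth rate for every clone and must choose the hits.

Ranking these values can discard active clones. Fast division spreads activated enzyme among daughter cells, keeping it near background however closely growth rates match. Starved wells barely divide and therefore exaggerate the screen's sensitivity.

Instead, give replicate plates 200 mM hydroxyurea and rank clones by their gain in normalized activity over four to eight hours, relative to treated wild type. Arrest lets enzyme build up without shutting down TORC1. Experience is limited to one Atg13 variant, so first check in your plates that growth slows, wild-type activity holds steady, and Sch9 remains phosphorylated.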